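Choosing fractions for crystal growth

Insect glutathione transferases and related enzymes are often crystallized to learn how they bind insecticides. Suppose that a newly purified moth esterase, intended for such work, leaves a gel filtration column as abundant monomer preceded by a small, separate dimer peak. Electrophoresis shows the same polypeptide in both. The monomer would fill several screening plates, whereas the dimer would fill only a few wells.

Selecting by abundance is unreliable, because the first chromatogram may precede equilibrium by days. Cold storage can turn the lesser peak into the greater, and either species could be the sole source of crystals.

Separate and screen about half the enzyme immediately. Leave the remainder at 4 °C and several mg/mL, and measure the dimer's share of the two peak areas by identical daily injections over at least three days. When the share steadies, repeat the preparative separation. Cut the wait short if aggregation or losses increase, and omit it in future if nothing changes. Exclude the valley, concentrate each pool, and set matching screens at once, at equal mass concentration and temperature.

Reinject both pools after one and three days. Pools that regenerate each other should still be kept apart: slow exchange leaves them distinct when fresh, and the ability to crystallize may fade as they become mixtures again. Later trays should therefore use newly separated or promptly flash-frozen enzyme. Experience with this approach is narrow, which makes measuring the rate and testing both forms essential.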